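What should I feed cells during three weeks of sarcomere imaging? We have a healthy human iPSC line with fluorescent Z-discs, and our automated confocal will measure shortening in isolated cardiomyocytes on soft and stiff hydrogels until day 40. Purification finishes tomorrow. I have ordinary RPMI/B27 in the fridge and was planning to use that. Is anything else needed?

Carry on with lactate purification medium, including at replating, and skip glucose recovery. Every other day, supply glucose-free RPMI 1640 containing 4 mM sodium DL-lactate, glutamine and B27 with insulin. This can support isolated cells to day 40. Ordinary RPMI makes them larger and stronger around day 20, but they tend to deteriorate sooner, particularly on stiff hydrogels, whichever microscope is watching. The evidence is narrow and other groups report mixed outcomes, so compare shortening and survival in both media on each gel through your final session. An early comparison could pick the wrong winner.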